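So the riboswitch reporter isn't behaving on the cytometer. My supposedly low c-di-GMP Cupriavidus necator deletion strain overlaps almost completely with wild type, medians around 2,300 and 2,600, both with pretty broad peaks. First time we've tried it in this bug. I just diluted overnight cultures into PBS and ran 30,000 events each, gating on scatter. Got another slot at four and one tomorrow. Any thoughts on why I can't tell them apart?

My best bet is the overnight cultures. In stationary phase, wild type may have low c-di-GMP too, and accumulated fluorescent protein and PHB granules can blur any difference. First, though, check that 2,300 is above background.

1. The reporter may barely express in this host. At four, run both strains without it, plus a constitutive fluorescent control if available. If the blanks read similarly, you need a promoter and ribosome binding site that work in Cupriavidus.
2. Growth phase may be hiding the difference. Dilute 1:20 into rich medium with antibiotic now for an early look. For tomorrow, set up serial dilutions tonight and use those at OD 0.3 to 0.5, after at least five doublings.
3. Clumps, cell size and plasmid copy number may be broadening the peaks. Run slowly, gate singlets on pulse height versus area, and normalize to a constitutive second colour if the construct has one.
4. The deletion may barely change the total pool, which is common with single cyclases. Expressing a strong phosphodiesterase and an active cyclase separately in wild type will show the reporter's range.

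If those controls separate and your mutant still matches wild type, the overlap is probably real. If they don't, compare the strains by LC-MS before spending more time on the reporter.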